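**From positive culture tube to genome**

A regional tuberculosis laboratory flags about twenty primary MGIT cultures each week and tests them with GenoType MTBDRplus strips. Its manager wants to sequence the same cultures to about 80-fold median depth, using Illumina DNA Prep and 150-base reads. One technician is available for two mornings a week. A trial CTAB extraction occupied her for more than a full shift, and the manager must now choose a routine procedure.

The laboratory should first evaluate GenoLyse, the extraction kit used with its strips. It might seem unsuitable, since alkaline lysis denatures DNA and tagmentation acts on double helices. That prediction is misleading. With precipitation and bead purification, GenoLyse can deliver mapping and coverage similar to CTAB, for reasons not yet established.

**Extraction.** Begin with cells inactivated by a validated heat treatment. Wash them in saline and use DNase to reduce extraneous DNA. Lyse according to the kit instructions, lengthening the 95°C incubation to ten minutes, and centrifuge at 21,000 × g for ten minutes.

**Purification.** Transfer 190 µL of supernatant into 19 µL of 3 M sodium acetate and add 1 mL of cold absolute ethanol. After one hour at −20°C, centrifuge for ten minutes at 4°C. Rinse with 70% ethanol, dry, and resuspend in 20 µL of water. Purify with 20 µL of AMPure XP beads before library preparation.

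**Assessment.** Yields often exceed 100 ng, but around 10 ng may suffice, and a low A260/230 ratio need not prevent sequencing after bead purification. Abundant DNA is equally inconclusive: Xpert sample buffer can give high readings and failed libraries, and should be avoided. PCR for a mycobacterial target near 600 bp exposes such failures, making it the better screen for each candidate reagent. Some amplifiable extracts still fail, so acceptance rests on library concentration, fragment size, mapping and depth.

**Read allocation.** Mean depth cannot exceed reads × read length × mapped fraction ÷ 4.4 million. Four million reads at 80% mapping give a ceiling near 109-fold. Using a working median of 22-fold per million reads, expect nearer 90-fold, which meets the target.

**Validation.** Support for this procedure is narrow and does not establish failure rates or resistance-calling accuracy. The technician should check individual cultures against CTAB, including poorly growing ones, and revise the allocation accordingly.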